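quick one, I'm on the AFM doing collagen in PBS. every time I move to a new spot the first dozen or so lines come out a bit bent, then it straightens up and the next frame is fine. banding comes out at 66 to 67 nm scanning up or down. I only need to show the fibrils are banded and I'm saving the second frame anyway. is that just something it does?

Yes, that's normal. It's piezo creep: after a move, the scanner keeps going slightly in the same direction, which bends the first lines until it settles. Your 66 to 67 nm is the expected collagen D-period, and getting it both up and down shows that drift isn't meaningfully affecting the measurement. Keep saving the second frame. Bigger jumps take longer to settle, so after one of those, give it an extra 30 seconds or so.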